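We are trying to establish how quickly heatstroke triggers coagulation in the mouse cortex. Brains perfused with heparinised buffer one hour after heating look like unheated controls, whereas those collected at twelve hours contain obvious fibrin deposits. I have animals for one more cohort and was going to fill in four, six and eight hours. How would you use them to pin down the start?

Keep the one-hour point, because it may not be negative. Heparin and flushing probably remove loose, transient coagula, so your sections date lasting deposits. Omit heparin, label the circulation with fluorescent fibrinogen, and image living heated and unheated mice through thinned skull, recording two-photon movies for 15–45 minutes. Score moving aggregates separately from occlusions. Take the earliest excess over controls as detectable onset, and look sooner if one hour is positive. Such loss is unconfirmed in heatstroke, so perfuse those brains afterwards and check whether the coagula are missing.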